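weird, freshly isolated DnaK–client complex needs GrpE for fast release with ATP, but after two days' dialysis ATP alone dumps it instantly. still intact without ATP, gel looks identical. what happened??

Most likely you dialysed away the bound ADP. Fresh DnaK–client complex carries ADP, which has to leave before ATP can bind and trigger release, and that is the slow step GrpE accelerates. Over two days the ADP escapes, especially with EDTA or little magnesium. Nucleotide-free DnaK still grips the client and looks identical on a gel, but ATP now binds straight away.

To check, incubate an aliquot with 50 to 100 µM ADP, 5 mM MgCl2 and 5 to 10 mM phosphate for about 30 minutes, keeping your usual potassium concentration. Then add 1 to 2 mM ATP with or without GrpE, alongside an untreated aliquot. Slow release that GrpE speeds up again would confirm it. Use clean ADP, since contaminating ATP can release client during loading, and take early time points.

If that doesn't restore it, measure the bound nucleotide in fresh, dialysed and reloaded samples by HPLC after acid extraction. That separates failed reloading from a change in the complex itself, which I would then examine by gel filtration. GrpE contamination is unlikely, since it should have affected the fresh material too.

Next time, use a quick desalting column, or keep magnesium, phosphate and 10 to 50 µM ADP in the dialysis buffer.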